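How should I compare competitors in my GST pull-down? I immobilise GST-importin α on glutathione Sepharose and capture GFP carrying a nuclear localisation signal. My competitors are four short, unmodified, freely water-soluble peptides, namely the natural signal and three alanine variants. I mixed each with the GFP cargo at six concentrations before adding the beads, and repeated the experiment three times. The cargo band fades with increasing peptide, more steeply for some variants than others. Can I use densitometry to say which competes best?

Yes, densitometry suits this experiment. The comparison becomes unreliable when a competitor itself binds the resin, as divalent molecular tweezers with photoswitch linkers can. The beads then soak up inhibitor or hold cargo through it, and the apparent winner may just be the least sticky compound. That situation calls for solution anisotropy titrations, comparing apparent KD with and without compound.

Your competitors are plain, soluble peptides. They have neither tweezer units nor a large aromatic linker, and they compete by occupying importin's cargo site. There is no reason to change assays.

Measure the bands within your detector's linear range and subtract the background from your usual GST-only lane. Divide the cargo signal by the GST-importin signal to correct for bead recovery, then set the no-peptide lane of each experiment to 100%. Plot the remaining binding against log peptide concentration and fit a dose-response curve for each repeat. The peptide with the lowest IC50 competes best under your conditions. Report the spread between repeats, and give a bound for any variant that never reaches half inhibition.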